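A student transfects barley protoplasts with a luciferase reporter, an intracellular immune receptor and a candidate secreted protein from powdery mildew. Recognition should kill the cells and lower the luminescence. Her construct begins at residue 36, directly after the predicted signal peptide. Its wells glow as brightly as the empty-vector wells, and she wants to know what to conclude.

The usual approach is to express only the predicted mature protein, but a cut placed slightly too far in can erase recognition, whatever the readout.

**1. Do the bright wells exclude this candidate?**

They do not. A 35-residue signal peptide is beyond the rough warning level of 30, and the deletion may have taken residues needed for stability or receptor recognition.

**2. Should she simply switch to the intact protein?**

She should include it, but certain effectors work only once the signal peptide is gone. From the complete spliced coding sequence, she should make versions lacking 0, 20, 25, 30 and 35 residues, plus any cut suggested by a second predictor. A deletion of k residues runs from nucleotide 3k + 1 through the native stop, behind an added start codon. These spacings rest on little evidence and can be adjusted.

**3. What would show recognition?**

Any version that repeatedly lowers luminescence only when the receptor is present would support it. All versions should share a vector and be run with and without the receptor, alongside a known recognised pair.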